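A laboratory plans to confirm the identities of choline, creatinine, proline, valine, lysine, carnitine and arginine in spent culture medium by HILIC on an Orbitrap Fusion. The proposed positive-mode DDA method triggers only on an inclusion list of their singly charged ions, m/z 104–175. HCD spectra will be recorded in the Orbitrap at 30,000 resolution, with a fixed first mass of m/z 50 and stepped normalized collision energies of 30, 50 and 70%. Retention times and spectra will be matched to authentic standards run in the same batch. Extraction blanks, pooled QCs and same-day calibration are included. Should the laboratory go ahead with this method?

All seven compounds are small, polar and suited to extraction from medium and retention on HILIC. Partial losses during preparation would reduce signal without changing identity, while material introduced by solvents or tubes would appear in the extraction blanks. Medium salts can shift retention somewhat, but pooled QCs reveal drift, and fragmentation supplies a second line of evidence.

In the source, choline is already a cation and the others readily give singly protonated ions, from choline at m/z 104.107 to arginine at 175.119. Some signal may pass into sodium adducts, which matters little for identification. Other compounds can also turn into the targets, as when creatine loses water to give the creatinine ion, but an ion formed in the source appears at its parent's retention time. The authentic standard distinguishes the two.

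At selection, the inclusion list keeps abundant unrelated ions from consuming the available scans. Betaine shares valine's formula and can trigger the same entry, yet it gives fragments at m/z 58 and 59, whereas valine gives 72 and 55. Glutamine shares lysine's nominal mass but differs by about 0.036, which the Orbitrap separates easily.

After collision, the main way to lose information is for fragments to fall below the recorded range. Creatinine's strong m/z 44 product will be missed, but its 86 product and surviving precursor remain. Choline gives 60 and 58, proline 70, lysine 84 and 130, carnitine 60, 85 and 103, and arginine 60, 70 and 116. The fixed first mass of 50 therefore retains useful products for every target. Stepped energies reduce the chance of either leaving a precursor unfragmented or destroying all its informative products.

Finally, the spectra are compared with standards subjected to the same cutoff, energies and calibration, so an unrecorded fragment cannot create a mismatch. Even the sparser spectra are adequate alongside accurate mass and matched retention. The laboratory should go ahead with the method as proposed.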